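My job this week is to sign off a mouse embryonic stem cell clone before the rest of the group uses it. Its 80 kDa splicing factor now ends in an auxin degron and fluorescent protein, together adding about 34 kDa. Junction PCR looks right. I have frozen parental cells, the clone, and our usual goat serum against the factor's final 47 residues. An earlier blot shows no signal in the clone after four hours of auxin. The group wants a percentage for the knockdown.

Before calculating anything, I need evidence that this serum can see the tagged factor. I am tempted to assume so, since it is polyclonal, the gel is denaturing and all 47 residues remain. Yet a short immunogen may yield only a few dominant epitopes. If they require the terminal carboxyl group, the fusion could be invisible, and I would report complete knockdown whatever auxin did. There is little evidence on how common this is, so I will settle it for our serum directly.

First, I will get an antibody against the factor's N-terminal region. An antibody to the fluorescent protein is my fallback, though it would miss the product of an untagged allele.

Second, I will harvest parental cells and the clone, both untreated and after four hours of auxin. All four lysates will go on two matching blots, one for each antibody.

Third, I will look for a band around 114 kDa in the untreated clone. Everything depends on that lane. If the goat serum shows it, I can quantify with the serum. If only the other antibody shows it, the serum's sole remaining use is checking for native factor at 80 kDa. If both fail, I must report that expression is unconfirmed and give no percentage.

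Fourth, I will measure the fusion with a successful antibody, stay in the linear range and normalise to total protein. The percentage is 100 × [1 − (treated clone / untreated clone)]. Twofold dilutions of untreated clone lysate will give my detection limit, so a blank treated lane can be reported as a minimum depletion. Diluting parental lysate would tell me nothing about sensitivity to the fusion.

Finally, I will inspect the lower part of each membrane, in case processing has released a domain that escapes degradation. Any fragment shifted upward in the clone retains the tagged end.

I will sign off only once I have seen the fusion present and then seen it fall.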